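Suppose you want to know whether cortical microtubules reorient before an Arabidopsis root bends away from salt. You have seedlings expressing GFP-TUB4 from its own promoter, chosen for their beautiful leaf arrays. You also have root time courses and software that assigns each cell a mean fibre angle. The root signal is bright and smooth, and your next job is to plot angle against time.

Those angles will mostly describe noise, because wild-type GFP-TUB4 stays in the cytosol of roots even when leaves label well. Before asking about timing, rebuild the reporter with alanine replacing tubulin's threonine 166, a candidate regulatory phosphorylation site. That single change gets the fusion into root microtubules. Retain the native promoter, and choose among roughly ten lines by looking for clear filaments where bending occurs. Growth is described as normal, though only qualitatively, so measure elongation, skewing and twisting against untransformed roots. Then repeat the salt experiment, confirming the timing with an independent marker.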